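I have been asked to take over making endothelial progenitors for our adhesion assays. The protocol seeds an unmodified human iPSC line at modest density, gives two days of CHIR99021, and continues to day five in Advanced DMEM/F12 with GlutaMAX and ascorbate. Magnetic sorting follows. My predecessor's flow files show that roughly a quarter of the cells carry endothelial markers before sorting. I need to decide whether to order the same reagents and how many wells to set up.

Mixed populations like these arise because Wnt activation sends pluripotent cells into mesoderm, and only some of that mesoderm becomes endothelial. The sort is there to collect that share.

I did pause over the medium. When doxycycline-induced ETV2 alone drives conversion, Advanced DMEM/F12 gives poor purity, and insulin, one of its ingredients, works against the result. That job calls for a nearly confluent monolayer in plain DMEM/F12. But my line is unmodified and passes through mesoderm under CHIR99021. This medium and density were chosen for that route, and I have no reason to import conditions that would cost me cells.

So I will order the same reagents and follow the protocol as written. On day five I will count viable cells, stain a sample alongside a negative control, sort, and check purity again. The number of wells is the number of progenitors needed divided by the sorted cells recovered per well. I will estimate that recovery from the old records, add a few spare wells, and update it after my first run.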